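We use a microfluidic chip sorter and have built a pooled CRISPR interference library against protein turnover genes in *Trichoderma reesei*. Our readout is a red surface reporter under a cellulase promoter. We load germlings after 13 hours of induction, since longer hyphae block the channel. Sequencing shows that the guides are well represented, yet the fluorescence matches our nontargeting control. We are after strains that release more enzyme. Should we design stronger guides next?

Matching distributions can arise when the channel dictates the sampling time. You measure cells while they are small, but protein turnover probably restricts yield only later, when they are exporting a lot of enzyme. Even effective guides could look inactive at 13 hours.

Test the existing pool later before rebuilding it. Grow it and the control in 2% glucose minimal medium for 24 hours at 28 °C. Move one-tenth volume into 2% microcrystalline cellulose medium and shake for 72 hours. To get that mycelium through your chip, release protoplasts at 30 °C with 10 mg/mL lysing enzymes and 1 mg/mL cellulase in osmotically stabilized buffer. Although your reporter is displayed on the surface, a sortable signal survives digestion.

Filter, run at low pressure in about 1 M sorbitol, and collect cells above the control's range into sorbitol-stabilized medium. Expect to lose about two-thirds. If the profiles still coincide, extend induction.

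The role of timing has not been separated from those of inducer and cell form, so check secreted activity against the control and random picks.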